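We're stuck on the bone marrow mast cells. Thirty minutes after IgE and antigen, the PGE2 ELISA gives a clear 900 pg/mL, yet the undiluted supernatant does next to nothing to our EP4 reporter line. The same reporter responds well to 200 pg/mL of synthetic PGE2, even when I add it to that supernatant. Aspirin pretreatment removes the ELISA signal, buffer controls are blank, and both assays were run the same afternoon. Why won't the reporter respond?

Most likely the ELISA is detecting PGD2 or its breakdown products, and there is too little actual PGE2 to activate the reporter. PGD2 is the dominant prostanoid from activated mast cells and can reach tens of ng/mL. At 90 ng/mL, just 1% cross-reactivity would explain your entire reading. Aspirin blocks production of both, while your successful spike argues strongly against the supernatant inhibiting the reporter.

Not every kit or sample has this problem, so confirm it in yours. Check the kit's cross-reactivity list, then run PGD2 alone on the PGE2 plate at about 1 to 300 ng/mL. Include both fresh PGD2 and some incubated in your stimulation buffer for 30 minutes at 37°C. Measure PGD2 in the supernatant too, preferably with a methoxime-based assay on promptly derivatized samples, since it is unstable. Together, these tell you whether there is enough to explain the signal.

For a biological check, pretreat the cells with a haematopoietic PGD synthase inhibitor such as HQL-79 and confirm that PGD2 falls. A parallel fall in the ELISA signal supports cross-reactivity. The reporter might even start responding, because spare PGH2 can become real PGE2.

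If PGD2 cannot account for it, another COX product is the next suspect. In that case, or if you need the true PGE2 concentration, send supernatant, frozen immediately at -80°C, for LC-MS/MS with a PGE2-d4 internal standard and chromatographic separation of PGD2 and PGE2, which have the same mass. Meanwhile, trust the reporter and hold off reporting the 900 pg/mL as PGE2.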